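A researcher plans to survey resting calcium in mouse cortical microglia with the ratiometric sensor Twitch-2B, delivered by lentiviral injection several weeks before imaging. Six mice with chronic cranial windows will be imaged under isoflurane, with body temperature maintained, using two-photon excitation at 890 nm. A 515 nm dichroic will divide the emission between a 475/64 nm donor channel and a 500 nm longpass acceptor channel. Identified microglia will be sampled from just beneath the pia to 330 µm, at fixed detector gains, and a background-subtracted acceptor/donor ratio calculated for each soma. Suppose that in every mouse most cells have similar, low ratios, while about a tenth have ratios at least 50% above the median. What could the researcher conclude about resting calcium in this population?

Calcium binding increases energy transfer from the cyan donor of Twitch-2B to its yellow acceptor, raising the acceptor/donor ratio. Because both signals come from one molecule, expression level and excitation intensity largely cancel.

Tissue does scatter cyan light somewhat more than yellow, so could the high ratios simply belong to deep cells? That would require the upper 330 µm of cortex to remove about a third of the donor signal relative to the acceptor. The bands are close together, however, and their scattering differs by only roughly 10–20%. Two-photon detection also collects scattered photons, so much of that difference never becomes lost signal. Any remaining bias should be a modest, gradual drift with depth, too small to lift a tenth of the cells 50% above a median drawn from the same depth range.

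The researcher can conclude that, under these anaesthetized imaging conditions, most sampled microglia maintain similar, low resting calcium, while about 10% have distinctly elevated calcium at the time of measurement, a pattern reproduced in all six mice.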